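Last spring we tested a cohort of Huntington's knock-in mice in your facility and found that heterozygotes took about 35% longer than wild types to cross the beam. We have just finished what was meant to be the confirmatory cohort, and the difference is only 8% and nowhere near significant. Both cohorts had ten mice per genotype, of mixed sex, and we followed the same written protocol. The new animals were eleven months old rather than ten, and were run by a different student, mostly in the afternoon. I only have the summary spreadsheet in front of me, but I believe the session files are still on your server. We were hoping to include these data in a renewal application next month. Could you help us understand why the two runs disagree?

The likeliest explanation is sampling variation: with ten mice per genotype, a modest real deficit could produce both results. I would check the following, in order.

1. Compare the effects and their confidence intervals, and test the genotype by cohort interaction. The runs may not really disagree.
2. Compare raw times. Slower wild types suggest handling or time of day, while faster heterozygotes suggest a milder cohort or possibly a switch to crawling.
3. Check sex balance, weights and CAG repeat lengths. The extra month should, if anything, have increased the deficit.

Please send the test dates and animal IDs so we can look for the session files. Any videos should be rescored blind for slips and pauses, which separates incoordination from hesitation. Also classify each trial as a walk, crawl or failure, since impaired mice can sometimes crawl as fast as others walk. Some lines that crawl are slower, so compare crawled and walked times in yours. For the renewal, show both cohorts with a combined estimate adjusted for cohort and sex, and power future work on that.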